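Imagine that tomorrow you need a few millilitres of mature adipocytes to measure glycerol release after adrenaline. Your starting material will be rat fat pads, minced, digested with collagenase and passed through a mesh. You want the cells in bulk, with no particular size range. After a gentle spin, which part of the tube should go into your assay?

The standard move is to skim the top, and its weakness appears with adipocytes differentiated in culture. Some of those preparations float, while others, such as OP9 after six days of induction, pellet. With cultures, then, you inspect both ends of the tube before discarding either.

But look at our source. These cells come straight from fat tissue, and mature tissue adipocytes form a floating layer. We only need a bulk harvest, so the standard move is right. Collect that layer, wash it gently and start your assay.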